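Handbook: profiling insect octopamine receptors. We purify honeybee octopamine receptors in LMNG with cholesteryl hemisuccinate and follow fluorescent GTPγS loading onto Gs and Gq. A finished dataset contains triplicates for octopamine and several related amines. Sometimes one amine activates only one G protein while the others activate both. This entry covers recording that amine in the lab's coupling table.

The usual practice is to enter the amine as selective, but detergent itself can erase a single response while everything else works.

1. Mark the entry provisional, because all replicates and positive controls shared the same micelles.
2. Move the same preparation into lipid bicelles and retest both G proteins with every amine and a ligand-free baseline. This shows whether the gap survives in a bilayer.
3. Enter "environment-dependent" if the response returns. Enter "selective" if it stays missing in lipid and in cells, since micelles then cannot explain it.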